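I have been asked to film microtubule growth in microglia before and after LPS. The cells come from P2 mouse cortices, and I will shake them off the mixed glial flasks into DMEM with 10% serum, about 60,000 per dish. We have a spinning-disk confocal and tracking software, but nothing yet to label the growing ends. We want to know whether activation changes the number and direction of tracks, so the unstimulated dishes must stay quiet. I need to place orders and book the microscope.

My instinct is mRNA, or a microglia-evolved capsid and a week's wait. But resistance to AAV depends on capsid and setting. These cultures express ordinary single-stranded AAV-DJ within one to two days, and a week would overrun my four-day window after plating.

I will order AAV-DJ with CBh driving an eGFP-tagged plus-tip-binding peptide, and plate on collagen IV-coated glass, adding 10 ng/mL CSF-1 to our medium. The dose is 5 × 10^4 genomes per cell. Volume is cells times dose divided by titer, so each dish needs 1.5 µL at 2 × 10^12 genomes/mL. Virus on Monday means movies on Wednesday. Faint, even labeling is what I want for tracking.

The evidence comes from one laboratory and results elsewhere are mixed, so I will first try threefold above and below that dose, count green cells, and keep the lowest dose trackable in five-minute movies. Virus alone should not detectably raise Nos2, Ptgs2 or Il1b, which I will check by qPCR against untreated and LPS-treated cells. Labeled cells must also still respond to LPS.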